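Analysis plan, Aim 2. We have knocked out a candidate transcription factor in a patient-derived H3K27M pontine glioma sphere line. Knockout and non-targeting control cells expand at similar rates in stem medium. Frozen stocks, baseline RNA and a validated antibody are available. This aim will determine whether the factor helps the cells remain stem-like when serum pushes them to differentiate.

The primary endpoint will be floating spheres per flask after four to five weeks in serum, with the day fixed by a control pilot. Scoring in the first fortnight could miss the effect, because both genotypes attach, and controls may regrow spheres only after two to three weeks of increased death.

Since resistant cells are rare, each uncoated T25 will receive one million dissociated, serum-naive cells in DMEM/F-12 with 10% FBS, without B27 or growth factors. Parallel stem-medium flasks will monitor general fitness. Our feeding schedule, which is not optimized, will be half-medium changes twice weekly, returning floating cells and never passaging.

In three independent experiments, we will count ten random fields per flask and calculate:

Spheres per flask = mean spheres per field × flask area ÷ field area.

At week ten, target protein, OLIG1 and FN1 will be measured separately in spheres and adherent cells. Adherent controls can silence the factor, so pooling would blur the comparison.

If controls produce no spheres within a few months, we will report the assay as uninformative.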